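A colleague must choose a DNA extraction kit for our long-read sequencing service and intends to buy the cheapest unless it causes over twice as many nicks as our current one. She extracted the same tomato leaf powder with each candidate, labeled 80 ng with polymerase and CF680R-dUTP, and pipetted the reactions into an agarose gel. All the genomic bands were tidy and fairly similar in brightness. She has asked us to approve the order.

Loading directly and letting electrophoresis remove the free nucleotide is customary, but it overlooks fluorescent impurities in CF680R-dUTP that travel with genomic DNA. They brighten every band and pull ratios toward one, so a damaging kit could pass her twofold limit. Hold the order. She should relabel, put each stopped reaction through a P30 gel-filtration spin column, and compare signal per microgram of recovered DNA. Controls containing all the dye but lacking either polymerase or DNA should be almost blank after the column. Only then can the ratios justify a purchase.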